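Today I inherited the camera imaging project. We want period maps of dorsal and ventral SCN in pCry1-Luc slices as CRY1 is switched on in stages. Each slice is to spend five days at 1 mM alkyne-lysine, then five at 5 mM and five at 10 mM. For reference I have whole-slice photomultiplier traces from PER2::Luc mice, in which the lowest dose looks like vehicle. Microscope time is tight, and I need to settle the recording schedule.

The obvious shortcut is to let the 1 mM stage serve as each slice's baseline. However, that dose looked inactive in tissue where CRY1's partner PER2 carries a luciferase fusion. With native PER2, my slices may already be running nearly an hour slow. Subtracting that stage would erase the first response and shrink all the later ones.

I therefore need a vehicle stage at the start. For planning, I will take the photomultiplier estimates and put another 0.7–1 h on each, allowing for up to twice the old lengthening at the upper doses. I will fit each region over several cycles and compare it with its own vehicle period. A final washout will show whether the slowing reverses, and I want about a quarter more slices because the top dose may flatten some rhythms.

These are rough expectations. The increase under the camera could fall well short of double, and the fusion has not been shown to cause the difference. Imaging a few slices of each line, transduced from one virus batch, will tell me what to expect here.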